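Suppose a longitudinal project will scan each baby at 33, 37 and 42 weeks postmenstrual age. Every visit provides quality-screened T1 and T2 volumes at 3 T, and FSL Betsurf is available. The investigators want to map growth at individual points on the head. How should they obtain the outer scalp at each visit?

Air gives almost no T1 signal, whereas scalp is bright, so finding the boundary amounts to separating two intensity classes.

A candidate threshold divides the voxels into fractions w0 and w1, with mean intensities m0 and m1. The overall mean is m = w0 × m0 + w1 × m1, and the variance between classes is

B = w0 × (m0 − m)² + w1 × (m1 − m)².

Substituting for m, with w0 + w1 = 1, gives

B = w0 × w1 × (m0 − m1)².

Total variance is fixed, so maximising B makes the classes as internally uniform as possible. Try every threshold, keep the best, and fill the resulting boundary in three planes.

Fitting both contrasts might seem better informed. Yet, for unknown reasons, it can enlarge local errors against T1 tracings while scarcely shifting the mean, and those errors could pass for growth. Even against T1-only fitting, thresholding can reduce the worst error by about two thirds at similar average accuracy.

Uneven intensity or bright objects touching the head could upset the two-class model, so compare each outline with a T1-only fit. Use the checked, thresholded T1 surface at all three visits.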